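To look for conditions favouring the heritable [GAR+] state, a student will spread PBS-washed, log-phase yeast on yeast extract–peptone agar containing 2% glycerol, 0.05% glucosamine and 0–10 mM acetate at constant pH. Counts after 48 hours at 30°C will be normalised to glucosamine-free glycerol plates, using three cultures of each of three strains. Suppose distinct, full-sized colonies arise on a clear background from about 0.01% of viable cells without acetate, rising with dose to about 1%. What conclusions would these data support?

Glucosamine mimics glucose and represses the use of other carbon sources, so ordinary cells cannot grow well on these glycerol plates, whereas [GAR+] cells escape the repression. Dividing by counts on glucosamine-free plates gives the fraction of viable cells that escape.

Acetate is itself a carbon source, so could it simply be feeding unconverted cells? At 10 mM it amounts to roughly 0.06% by weight, beside 2% glycerol, so it adds little carbon, and its use is also subject to glucose repression. More decisively, every cell on the plate receives it. General feeding would produce a haze or a mass of tiny colonies. Here, about 99% of viable cells still fail to grow visibly at the highest dose, while a minority make full-sized colonies on a clear background. That is the pattern of a distinct resistant state, and feeding is a poor explanation for it.

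The size of the effect is also informative. A rise from about 1 in 10,000 to 1 in 100 is roughly a hundredfold, far beyond ordinary plating error, and 1% is much too frequent to be plausibly explained by new resistance mutations. Constant pH excludes acidification of the medium as the cause. The same cultures supply the plates at every dose, so differences in the starting number of resistant cells cannot explain the trend either.

Provided the trend holds across the replicate cultures, the data support the conclusion that acetate increases the frequency of glucosamine-resistant colonies in these strains in a dose-dependent way, by up to about a hundredfold. This is good evidence that acetate favours the appearance or establishment of [GAR+]. The colonies are scored by the standard [GAR+] phenotype, and the usual passage without acetate or selection, followed by retesting on glycerol–glucosamine, would let the student describe them as heritably switched.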